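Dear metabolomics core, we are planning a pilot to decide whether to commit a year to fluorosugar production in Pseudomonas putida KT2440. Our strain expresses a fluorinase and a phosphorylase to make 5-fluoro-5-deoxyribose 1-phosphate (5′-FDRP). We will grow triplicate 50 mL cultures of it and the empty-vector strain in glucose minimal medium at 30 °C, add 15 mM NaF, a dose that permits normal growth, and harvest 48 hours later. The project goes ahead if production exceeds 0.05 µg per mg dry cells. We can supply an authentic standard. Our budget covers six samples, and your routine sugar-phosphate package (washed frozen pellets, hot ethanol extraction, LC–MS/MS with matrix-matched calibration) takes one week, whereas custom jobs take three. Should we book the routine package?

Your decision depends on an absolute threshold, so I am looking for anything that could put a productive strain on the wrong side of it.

Your standard, our calibration and the empty-vector cultures reasonably cover ion suppression and interference. The larger gap is that your criterion concerns everything produced, while our package measures only what remains in washed cells. Charge keeps a sugar phosphate behind an intact membrane, but normal growth does not show that every cell stays intact for 48 hours in fluoride. Anything leaked or exported would be poured away. I cannot tell from your description how much that would be, and the pellets could not tell us either.

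Could you try the routine package first? A high result would settle the matter, but a low one could mean either a poor pathway or escaped product, and your budget would be gone. Measuring pellets and medium separately takes twelve samples. Extracting them together takes six and counts the product wherever it is.

That sample will be saltier and more dilute. At a typical 1 mg of dry cells per mL, your threshold is 50 ng/mL, which is plausible for LC–MS/MS with some method work. Two extra weeks is little against a year.

Book the custom job on unwashed whole culture from all six flasks, normalized to dry cell weight. During setup, have us spike empty-vector culture at the threshold before extraction to confirm recovery.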